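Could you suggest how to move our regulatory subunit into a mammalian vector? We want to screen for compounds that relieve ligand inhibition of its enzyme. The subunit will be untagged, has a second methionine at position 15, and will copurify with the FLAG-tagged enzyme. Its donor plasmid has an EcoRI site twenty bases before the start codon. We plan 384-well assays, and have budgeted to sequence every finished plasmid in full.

Most people would worry about copying errors, but your sequencing will catch those. I would look at what accompanies the gene, given that nothing in your purification inspects the front end of its product. Leftover upstream sequence sometimes yields a shortened protein, probably because translation begins at a later start, and a partner that still binds it will bring it along.

Cutting at EcoRI would import such sequence, with methionine 15 waiting downstream. You could get plenty of active complex with little inhibition left to relieve, and the screen would miss real hits.

The evidence is limited, but even a brief remnant can apparently leave most of a subunit truncated and unable to regulate, so exclude it from the outset. Use PCR, with a forward primer consisting of a clamp, your cloning site, a Kozak element and the first native codons. Don't change the second residue to improve the Kozak match, since that can itself weaken inhibition. Make a second construct beginning at methionine 15, and run the purified complexes in adjacent lanes. Look for a single subunit band about 1.5 kDa above the shortened one. Before filling any plates, confirm that the ligand inhibits your complex more than it inhibits either that control or the enzyme alone.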